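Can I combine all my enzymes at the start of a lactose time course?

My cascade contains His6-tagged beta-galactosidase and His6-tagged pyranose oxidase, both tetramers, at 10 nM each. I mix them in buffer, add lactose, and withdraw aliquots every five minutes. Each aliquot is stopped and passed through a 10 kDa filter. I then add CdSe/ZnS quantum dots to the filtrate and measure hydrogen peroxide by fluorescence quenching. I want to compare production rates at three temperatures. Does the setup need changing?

It would be a mistake to conclude from the ingredient list that premixing is costing you activity. That risk arises when tagged multimers contact ZnS-coated particles and cross-link them. For those assemblies, loading the upstream enzyme first and the next about 10 minutes later can increase flux, presumably by influencing their placement. Reports differ, so that gain always needs confirming with a premixed control.

In your procedure, the dots only meet the filtrate. Both tetramers are far too large to pass a 10 kDa membrane, and the reaction has already stopped. No enzyme-particle clusters exist while peroxide is being made, so combine the enzymes as you do now.

Bring the mixture and the lactose to each temperature separately, then start triplicate reactions. Stop and filter every aliquot identically, and read all filtrates at one temperature after the same time with the dots. Take peroxide standards and a lactose-free blank through the same handling. Finally, convert quenching to concentration and compare slopes over the linear part of each time course.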